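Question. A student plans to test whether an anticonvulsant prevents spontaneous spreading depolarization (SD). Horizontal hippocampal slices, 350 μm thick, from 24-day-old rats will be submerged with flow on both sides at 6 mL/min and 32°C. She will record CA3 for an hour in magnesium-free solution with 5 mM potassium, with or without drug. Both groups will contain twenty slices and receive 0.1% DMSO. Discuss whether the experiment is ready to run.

Model answer. The solvent might affect excitability, but it is equal in both groups and so doesn't confound the comparison. The weak point is the unstated assumption that controls will display the thing to be prevented. Conditions known to provoke an event in one preparation needn't do so in another, and no treatment can lower an incidence that is already zero.

Her controls are submerged rat slices, which produce little or no SD in this solution despite youth and two-sided flow. They may retain less circuitry than mouse slices, although this is only a suggestion. Both groups would probably lack SD, and an effective drug could be dismissed as making no difference.

The experiment is not ready, because the occurrence of SD is largely a matter of species and chamber. To keep her question, she should use mice, expecting SD in about 80% of control slices with her present flow, but only about 20% if it passes over the top alone. To keep her rats, she needs a true interface chamber. To keep both rats and rig, she should make seizure-like events the primary outcome, plan on about 75% of controls showing them, and log any SD as an exception.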